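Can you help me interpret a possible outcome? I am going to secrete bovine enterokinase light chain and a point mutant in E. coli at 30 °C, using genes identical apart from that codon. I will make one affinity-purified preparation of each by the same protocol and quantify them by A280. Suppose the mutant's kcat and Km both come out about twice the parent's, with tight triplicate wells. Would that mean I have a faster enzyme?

It would give you a candidate with essentially unchanged kcat/Km. Sharing a coding background and temperature is right, since changing those can move this enzyme's apparent kcat severalfold. However, one preparation each cannot separate a mutation from a batch difference, and triplicate wells only measure assay precision.

A joint rise in kcat and Km might be real, or the fit might be separating them poorly. I would proceed as follows.

1. Extend the substrate range well above the higher Km, if the assay permits, and refit.
2. Make at least two independent preparations of each protein. Compare their fitted constants and low-substrate specific activities on one plate.
3. If possible, divide Vmax by titrated active sites. Affinity purification does not guarantee full activity, although titration will not explain the Km shift.
4. Express both again at a second temperature, because matched kcat ratios can reverse between conditions.

If the increase persists beyond the preparation spread, report higher turnover at saturation. Until then, report kcat/Km and conclude that no gain in efficiency has been shown.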